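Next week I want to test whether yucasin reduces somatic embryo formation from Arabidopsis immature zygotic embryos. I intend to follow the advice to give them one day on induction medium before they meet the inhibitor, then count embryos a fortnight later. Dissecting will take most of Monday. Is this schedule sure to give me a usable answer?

It's the right first try, though my dose or stock could still be lethal. Columbia bent-cotyledon embryos on B5 survive well enough with that free day, while direct plating on yucasin kills them all, probably through such early exposure. A zero from dead explants would tell me nothing about embryogenesis.

So I'll run immediate yucasin and solvent alongside, replate everything Tuesday, and count survivors after a week and at scoring. If both yucasin groups die, I'll lower the dose or remake the stock. If only the immediate group dies, I'll keep my schedule.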